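When two routes lead to one outcome, you can lose either and scarcely notice. Take lidocaine, which makes mouse nerves release a peptide. At 10 mM, release requires the ion channels TRPA1 and TRPV1. At 30 mM, another mechanism starts up, and even nerves lacking both channels respond. The experimental conditions have supplied a bypass, and the channels look unnecessary.

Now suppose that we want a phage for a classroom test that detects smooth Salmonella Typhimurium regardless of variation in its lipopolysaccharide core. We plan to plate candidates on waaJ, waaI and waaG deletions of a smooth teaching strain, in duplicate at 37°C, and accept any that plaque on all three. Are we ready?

We too are scoring success without asking how it comes about, so a bypass would go unseen. Our deletions are knockout and high dose at once. By cutting the core's main chain, they also shed the O-antigen attached to it, which can expose a protein receptor such as OmpC. We might accept a phage that fails completely on smooth cells missing one core sugar.

So add ΔwaaB, which loses a branch galactose but keeps O-antigen. Check its ladder by silver staining, and measure adsorption on everything, even strains with plenty of plaques. If ΔwaaB resists and complementation restores infection, reject that candidate. If it stays sensitive, you have shown only that this one galactose is dispensable.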